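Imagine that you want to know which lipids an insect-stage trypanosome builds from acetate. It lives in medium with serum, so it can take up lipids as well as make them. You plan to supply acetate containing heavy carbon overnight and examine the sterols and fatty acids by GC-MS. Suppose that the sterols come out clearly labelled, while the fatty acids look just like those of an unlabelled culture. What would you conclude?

It is tempting to say that acetate feeds only sterols, but all you can say is that fatty acid labelling is below detection. Give these cells 14C-acetate and it enters both classes about equally, at roughly 10 nmol per hour per 10^8 cells. The large fatty acid pool may dilute the 13C into the background. But label position and readout also differ, so GC-MS might miss labelled molecules, or the radioactive rate might be overestimated.

Here is how you measure incorporation. Put 10^8 cells in 5 ml of medium with 4 mM acetate and 10 µCi of [1-14C]acetate for 16 hours. Keep glucose, threonine, leucine and proline at 4 mM each, and run reference cells too, because rates vary between experiments.

Next, extract the lipids, divide the extract in two and dry both portions. Heat the first in methanol and sulfuric acid, 40 to 1, at 80°C for an hour. Cool it, add water and take the fatty acid methyl esters into hexane. Redissolve the second in chloroform and methanol, 2 to 1, for sterols. Load measured aliquots on separate thin-layer plates, develop them and quantify each band's radioactivity.

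Now divide band dpm by the medium's dpm per nmol of total acetate, which is about 1,110 for this recipe. Multiply by two for the split, divide by the fraction loaded, and normalise to hours and cell number. You have measured retained acetate, leaving out synthesis from other precursors.

Heavy carbon still tells you which sterols are made, since endogenous sterols become labelled while imported cholesterol should not.

These expectations hold for procyclic Trypanosoma brucei EATRO1125.T7T in SDM79 with 10% serum and those carbon sources, so check them in other cells or metabolic states. For this experiment, measure incorporation with 14C, identify sterols with 13C, and report the flat fatty acids as below detection.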